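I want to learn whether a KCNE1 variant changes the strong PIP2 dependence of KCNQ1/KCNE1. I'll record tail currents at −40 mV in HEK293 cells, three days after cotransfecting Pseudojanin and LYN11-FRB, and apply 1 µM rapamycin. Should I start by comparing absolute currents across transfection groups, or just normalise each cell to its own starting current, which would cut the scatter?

Best answer: Normalising assumes that something labelled "off" contributes nothing. But disabling a protein often leaves a remainder, and abundance or a responsive readout can make that count. An overexpressed adrenaline receptor with an "uncoupling" mutation still gives a sizeable calcium signal, probably because a little surface receptor is greatly amplified.

Your abundant protein is the phosphatase, and your responsive readout is the channel. Whichever version needs more PIP2 could lose most of its current before you patch, change little afterwards, and be ranked as the less dependent.

So begin across groups. Pseudojanin is active without rapamycin, and together with its anchor can remove nearly all KCNQ1/KCNE1 current. Others have used recruitment successfully with KCNQ channels, so find out what happens in your hands. For each channel version, add a phosphatase-dead group with anchor. Pick 10–25 cells per group by fluorescence, never by current size, and record two minutes after break-in without rapamycin. Divide by capacitance and calculate basal inhibition as 1 − (mean active density / mean dead density). If baselines match, go on to your ratios. Otherwise, report the basal loss for each version.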